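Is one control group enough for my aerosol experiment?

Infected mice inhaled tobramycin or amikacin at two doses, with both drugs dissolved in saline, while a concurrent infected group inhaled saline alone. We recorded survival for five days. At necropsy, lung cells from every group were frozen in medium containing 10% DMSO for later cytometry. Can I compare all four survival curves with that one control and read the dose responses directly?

You can. The case that calls for more controls is one where animals breathe DMSO along with a drug. There the solvent may change the benefit unevenly across doses, and subtracting a solvent-only group will not remove the distortion. In your experiment, DMSO first touched the cells after necropsy, when each animal's outcome was already known. Everything inhaled was in saline, so your control matches all four treatments.

Plot Kaplan-Meier curves, counting humane euthanasia as an event and censoring animals that reached the scheduled end. Compare each treatment with the saline group by a log-rank test, and apply a Holm adjustment for the four comparisons. For effect sizes, take day-five survival in each treated arm minus day-five survival in the control, and give confidence intervals.

Then compare the high and low doses within each antibiotic. Read those differences as ordinary dose responses, with whatever uncertainty your group sizes leave. You do not need any additional vehicle groups.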